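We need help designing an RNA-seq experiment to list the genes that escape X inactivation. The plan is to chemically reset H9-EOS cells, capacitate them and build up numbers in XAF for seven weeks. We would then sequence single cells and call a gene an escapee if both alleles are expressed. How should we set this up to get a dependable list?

Your list depends on the cells still having an inactive X, so change the expansion medium to E8. These cultures lose their inactive X marks faster in XAF, and bulk XIST will be gone by about your harvest date. Genes reactivated through erosion could then pass for escapees. Even at three weeks, expect roughly a quarter of cells to be eroded in XAF, versus a tenth in E8.

Take RNA, coverslips and frozen stocks when capacitation finishes. Feed with E8 daily and monitor XIST by qPCR every few passages. At the start, at week three and at collection, pair H3K27me3 staining with XIST and XACT RNA-FISH. Erosion means that both the XIST cloud and the H3K27me3 domain have gone. Do not discard a culture over XACT, which can be expressed from an X that retains both.

In the sequencing data, confirm that normally silenced genes use one allele per cell before calling any escapees. Work out which X is active without assuming an even split between cells. Book the sequencing for the earliest E8 passage that gives enough material.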